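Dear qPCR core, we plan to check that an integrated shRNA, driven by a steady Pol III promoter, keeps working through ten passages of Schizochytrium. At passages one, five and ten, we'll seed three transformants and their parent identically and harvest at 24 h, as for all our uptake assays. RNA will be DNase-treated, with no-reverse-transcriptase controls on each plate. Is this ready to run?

Genomic DNA carryover is what most people would query, and your DNase step and controls cover it.

I also considered whether you were trusting an early response to last, since prolonged treatments often lose their force. Within a Schizochytrium culture, shRNA knockdown is weaker by 60–96 h even with a steady promoter, possibly because the cells have no RNA-dependent RNA polymerase to reinforce it. Anyone forecasting 96 h should provisionally discount an early value by about the 20% that adding this enzyme recovers.

That error requires carrying a measurement from a young culture over to an old one. Every sample of yours is 24 h old, as are the cells in your uptake assays. Comparing cultures of equal age is the right test of passage stability, and it measures knockdown just when you use it. Please run the plan as written and report the values unadjusted.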